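Molecules often owe part of their grip to neighbouring structure, which adds contacts or keeps them in a working shape. Users who bring us simplified preparations should therefore be prepared for real interactions to look weak or absent.

On a western blot, for example, a small antibody can detect histones H2A and H2B loaded together, probably because they pair up again on the membrane. Load each purified histone separately and the lanes are blank, apparently excluding the true target.

Similarly, a protein fragment that holds its partner at two points can lose much of the weaker hold after being unfolded during purification. Structure that aligned the two points possibly never reforms. In each case the recognised sequences are supplied, but their context is gone.

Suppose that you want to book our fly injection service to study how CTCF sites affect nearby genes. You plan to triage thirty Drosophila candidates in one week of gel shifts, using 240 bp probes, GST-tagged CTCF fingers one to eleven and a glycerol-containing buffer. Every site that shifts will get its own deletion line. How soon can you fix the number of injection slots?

That number depends on a domain working out of context, like a histone without its mate. As with the two-point fragment, the binding that survives can disguise what has been lost. You could book too few slots and never study some genuine sites. Mixing in a partner or purifying more gently would not replace what is absent here, which is the remainder of CTCF itself.

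Book after screening with full-length protein. The fly protein's isolated fingers miss some sites that it binds when whole, possibly through lost contacts or poorer folding, and there is no known miss rate with which to correct your count. Allow time to make full-length GST-CTCF in E. coli, where it can be produced in active form, and to confirm an intact product near 120 kDa. Start at 0.2 µg, with GST alone, a known site and an unrelated probe. Keep any fingers-only negative on your list until it also fails a full-length titration that shifts the known site, and then send us the count.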